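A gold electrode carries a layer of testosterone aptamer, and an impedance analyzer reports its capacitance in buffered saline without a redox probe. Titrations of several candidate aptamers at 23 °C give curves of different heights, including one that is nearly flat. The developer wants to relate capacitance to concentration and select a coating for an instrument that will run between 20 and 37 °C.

Begin with what the electrode measures. The layer has capacitance C ≈ εA/t, with permittivity ε, area A and thickness t. Compaction raises C and extension lowers it, other things being equal. The ligand therefore needs no charge to give a signal.

In a simple model, a fraction f of unbound aptamers already has the binding shape. Let Cb be the capacitance of a layer entirely in that shape, and Cu that of a layer in the remaining shapes. The blank is

C₀ = f·Cb + (1 − f)·Cu.

At free ligand concentration c, the occupied fraction is θ = c/(KD + c), giving C = θ·Cb + (1 − θ)·C₀. Subtracting the blank yields

R = (1 − f)(Cb − Cu)·c/(KD + c).

Thus Rmax = (1 − f)(Cb − Cu), and both factors can depend on temperature. The signal vanishes if f approaches one or Cu equals Cb, however well the ligand binds. It reverses if Cu crosses Cb. A curve at 23 °C consequently cannot establish either the ranking or the direction at 37 °C, and the procedure must measure both.

1. Prepare at least three electrodes per candidate and nonspecific DNA controls, matching loading and buffer.
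2. Hold them at about 18, 21, 25, 30, 35 and 37 °C, stabilizing C₀ at each.
3. Add ascending testosterone concentrations, wait 15 minutes each, and record signed R.
4. Where R clearly exceeds controls, fit Rmax and the apparent KD.
5. Add temperatures near nulls or sign changes. Use calorimetry at a null to distinguish silent binding from lost binding.
6. Select a coating with large Rmax of constant sign over the working range, or thermostat away from the null.

The refolding explanation is inferred from limited work on cortisol gels, and some aptamers may never reverse. Circular dichroism with and without testosterone can test whether refolding changes with temperature.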